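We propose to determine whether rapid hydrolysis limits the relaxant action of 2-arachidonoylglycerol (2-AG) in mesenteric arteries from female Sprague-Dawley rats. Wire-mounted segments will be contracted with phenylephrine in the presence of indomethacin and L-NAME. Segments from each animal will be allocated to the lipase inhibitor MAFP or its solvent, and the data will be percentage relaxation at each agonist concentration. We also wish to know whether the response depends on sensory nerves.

MAFP will be applied at 30 nM for 40 minutes, which suffices to enhance 2-AG relaxation in this preparation. We will avoid the customary micromolar range because it may lower tone independently and inflate the apparent response.

Before any curves are collected, a few contracted pairs will receive only MAFP or matched solvent and be followed for the incubation plus one curve's duration. Greater loss of tone with MAFP will trigger a lower concentration and a repeat check. Equally sustained tone will allow the study to proceed.

The primary outcome will be the area under the curve of relaxation against log concentration, for cumulative 2-AG from 1 nM to 10 µM, paired by rat. Anandamide, whose effect this treatment does not enhance, will be the specificity control. Additional MAFP-treated segments will receive 3 µM capsazepine, which almost abolishes a response carried by TRPV1-bearing sensory nerves.

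A larger area for 2-AG alone will be interpreted as protection from breakdown, and suppression by capsazepine as confirmation of the sensory nerve pathway.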